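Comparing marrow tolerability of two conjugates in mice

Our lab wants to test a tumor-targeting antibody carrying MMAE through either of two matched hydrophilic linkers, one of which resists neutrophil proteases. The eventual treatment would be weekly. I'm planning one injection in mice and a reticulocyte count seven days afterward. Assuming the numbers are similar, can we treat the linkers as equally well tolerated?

Best answer: Similar numbers would leave the question open. In female Sprague-Dawley rats, one stereoisomer pair on a nontargeting antibody is known to look alike a week after one dose, while four weekly doses deplete marrow far more with the protease-sensitive linker. Mice and targeting antibodies may behave differently, so take that as a reason to check.

Choose a dose suitable for your mice (the rat schedule uses 10 mg/kg), and include vehicle. Inject on days 1, 8, 15 and 22, then make your call from neutrophils and reticulocytes on days 23 and 29 and marrow sections on day 29.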